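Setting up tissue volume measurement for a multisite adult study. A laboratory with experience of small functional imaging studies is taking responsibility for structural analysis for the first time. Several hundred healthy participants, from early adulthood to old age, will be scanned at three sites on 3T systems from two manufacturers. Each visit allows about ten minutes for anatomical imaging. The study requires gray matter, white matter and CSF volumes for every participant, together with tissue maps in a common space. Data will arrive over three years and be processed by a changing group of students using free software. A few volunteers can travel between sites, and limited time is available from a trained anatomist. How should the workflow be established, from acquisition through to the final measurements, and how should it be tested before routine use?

Use matched T1 protocols and one frozen, containerized pipeline run centrally. I'd choose standalone CAT12, which provides tissue volumes, MNI-space maps and quality ratings without a MATLAB license. FSL's fsl_anat is reasonable if the laboratory already knows FSL, while SAMSEG is better if white matter lesions are common.

If you use FSL's FAST, start with its prior-free default, since MNI tissue priors can bias it even as initialization. Age-matched priors averaged from prior-free segmentations and kept active throughout (-P) may improve gray matter accuracy, but confirm that against the anatomist's labels before freezing the pipeline.

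Acquire a 1 mm MPRAGE or equivalent based on ADNI protocols, taking five to six minutes, and use spare time for a quick FLAIR or faster repeat. Match distortion and intensity correction, and recruit all ages at every site so that site and age remain separable. Convert with dcm2niix into BIDS, then save native-space volumes, intracranial volume and modulated maps.

Before routine use, run three tests:

- Scan about five travelers twice per site, repositioning between scans. Aim for gray and white matter repeatability around 1%, expecting worse for CSF.
- Have the anatomist label selected slices from about 12 scans spanning sites and ages. Gray and white matter Dice around 0.85 or better is a reasonable target.
- Have a new student reproduce reference results from the written instructions alone.

Once running, inspect each scan and overlay within a week, while rescanning is feasible. Scan a phantom monthly and repeat the travelers around upgrades. Model site as a covariate, or use ComBat preserving age and sex if variances also differ. Give one permanent staff member ownership of the pipeline.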